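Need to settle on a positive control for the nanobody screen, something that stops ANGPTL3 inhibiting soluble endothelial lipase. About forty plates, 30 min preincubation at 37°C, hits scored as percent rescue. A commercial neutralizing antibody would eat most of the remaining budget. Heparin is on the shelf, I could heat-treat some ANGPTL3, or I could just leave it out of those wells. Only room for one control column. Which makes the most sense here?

Leave the ANGPTL3 out. EL alone shows what complete rescue would look like, costs nothing, and will be consistent across forty plates. Heparin at 1 U/ml blocks ANGPTL3, but it can also speed soluble EL's decay at 37°C, which would set your 100% mark too low and inflate rescue scores. Heated ANGPTL3 can retain activity or aggregate.

1. Split the column into four wells of EL alone and four of EL plus ANGPTL3, unless you already have inhibited controls elsewhere. Match the ANGPTL3 vehicle and nanobody buffer or extract, ideally including an irrelevant nanobody. Keep any heparin from the EL harvest low and equal across wells.
2. Give every well the same 30 minutes at 37°C, because EL loses activity on its own.
3. Use enough ANGPTL3 for about 70 to 80% inhibition, since an excess hides weaker blockers.
4. Calculate percent rescue on each plate as 100 × (sample − inhibited control) / (EL alone − inhibited control). Run a pilot plate first, aiming for a Z′ of at least 0.5.
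5. Retest hits with and without ANGPTL3 to catch nanobodies that simply stabilize EL or raise the signal.

Omission won't prove that a binder can block ANGPTL3 in your assay. If you can afford a small vial of antibody, use it once for that, checking that it blocks inhibition of EL specifically. Otherwise, your first confirmed nanobody can become a cheap, renewable neutralizing control.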